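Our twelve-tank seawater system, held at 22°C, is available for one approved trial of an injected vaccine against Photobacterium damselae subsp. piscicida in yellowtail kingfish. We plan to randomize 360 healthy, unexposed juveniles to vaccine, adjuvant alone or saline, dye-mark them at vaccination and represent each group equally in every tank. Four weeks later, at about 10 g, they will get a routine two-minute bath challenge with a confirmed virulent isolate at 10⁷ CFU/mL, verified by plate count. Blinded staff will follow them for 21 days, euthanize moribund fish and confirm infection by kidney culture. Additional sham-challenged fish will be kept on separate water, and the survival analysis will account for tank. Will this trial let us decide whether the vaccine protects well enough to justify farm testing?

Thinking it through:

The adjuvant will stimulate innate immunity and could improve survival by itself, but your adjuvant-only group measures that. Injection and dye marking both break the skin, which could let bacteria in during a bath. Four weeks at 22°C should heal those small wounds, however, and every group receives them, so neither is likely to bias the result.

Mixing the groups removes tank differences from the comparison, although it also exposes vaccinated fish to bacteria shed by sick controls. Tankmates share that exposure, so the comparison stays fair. The healing of those punctures raises another question, however. With no broken skin left, how will the bacteria enter during so short a dip? Neither the plate count nor the isolate's virulence shows that they will, and you can measure protection only if plenty of controls fall ill.

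Some fish pathogens invade undamaged hosts readily, so reasoning stops short here. What experimental testing of this challenge adds, from a small evidence base, is that uninjured kingfish mostly survive a brief bath even at 10⁷ CFU/mL, with no dependable dose response. They also seldom catch the infection from tankmates. Once the skin is nicked, deaths tend to track concentration.

I therefore think your present challenge is likely to be too weak to guide farm testing. With ethical approval for the change, anesthetize all groups and make one standard 1–2 mm tail cut right before the two-minute bath. Because you have only one run, try this about three weeks early on unvaccinated cohort mates at 10⁴–10⁷ CFU/mL, alongside intact fish, and select a dose that brings roughly 60–80% to the endpoint.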